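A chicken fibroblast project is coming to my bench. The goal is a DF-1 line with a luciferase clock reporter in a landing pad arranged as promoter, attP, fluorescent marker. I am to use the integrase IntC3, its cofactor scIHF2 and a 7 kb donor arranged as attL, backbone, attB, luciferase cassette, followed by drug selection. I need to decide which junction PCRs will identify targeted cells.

Normally I would amplify only the junction made by attB and attP, but that ignores the donor's other recombination site. At the SH3RF3 pad of human Expi293F cells, IntC3 and scIHF2 with an 11 kb antibody donor bearing both sites give selected, targeted clones dominated by whole-plasmid insertion through attL. Whether chicken cells and my smaller donor follow suit is not established. If they do, I would score most successes as failures.

I will draw three products: attB entry, a backbone-free insert, and attL entry, which reads promoter–attP–backbone–attB–luciferase–attL–marker.

On the selected pool, I will run a pad promoter primer against a backbone primer, and separately against one at the cassette's start. Untransfected pad cells will be my negative control, and an attB-only integrant my attB positive control. Every band gets sized and sequenced, as the second reaction could read through backbone. Two blank reactions would send me to check primers, integrase activity and random insertion.

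Otherwise, I will type clones for each route I find and keep those with two sequenced junctions, the right internal order and a single copy.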